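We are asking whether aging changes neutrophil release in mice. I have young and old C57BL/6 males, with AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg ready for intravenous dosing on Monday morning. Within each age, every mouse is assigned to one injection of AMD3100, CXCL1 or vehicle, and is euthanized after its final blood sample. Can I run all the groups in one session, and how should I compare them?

Yes, run them in one session. The timing concern with these drugs arises when one mouse receives both at once, which can be rapidly lethal at your doses. That is why combination protocols put AMD3100 20 minutes ahead of CXCL1. Each of your mice gets just one agent, so there is nothing to stagger.

Take a baseline sample, inject in randomized order across ages and treatments, and monitor as your animal protocol requires. Collect small samples one, two and three hours after each mouse's injection. Divide its absolute neutrophil count by its own baseline, and compare ages within each treatment alongside the vehicle groups. Show the absolute counts too, because age may shift the baseline and therefore the ratio. For initial dilutions, allow for roughly an eightfold rise with either drug in young animals.

Reports on the combination hazard are limited and inconsistent across labs, so if you ever add such a group, check the spaced schedule in a few closely watched mice. Monday's experiment can proceed as designed.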